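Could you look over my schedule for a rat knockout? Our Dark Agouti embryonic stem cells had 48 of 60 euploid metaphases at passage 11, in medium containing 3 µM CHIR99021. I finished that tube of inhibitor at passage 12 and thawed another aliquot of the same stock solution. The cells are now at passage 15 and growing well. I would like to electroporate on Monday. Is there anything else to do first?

Go ahead on Monday. An inhibitor replacement calls for extra work when the CHIR99021 comes from a different supplier. That can double aneuploidy within about three passages while cells look healthy, so you would first karyotype split cultures grown in each product. Your two tubes came from one stock solution, which means the source and lot are unchanged. Your recent count remains a reasonable guide, and no comparison is needed. Electroporate, pick and genotype clones as usual, record the lot, and karyotype the chosen clones before injection.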